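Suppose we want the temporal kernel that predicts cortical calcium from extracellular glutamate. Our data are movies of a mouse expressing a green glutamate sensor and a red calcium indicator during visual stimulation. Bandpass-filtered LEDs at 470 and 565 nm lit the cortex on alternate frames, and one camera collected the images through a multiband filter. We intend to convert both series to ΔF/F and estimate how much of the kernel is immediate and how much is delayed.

Begin with what each frame contains. Let G and Q be the green and red fluorescence under their intended LEDs. Blue light also excites the red indicator, so

F470 = G + C × Q.

Absorption spectra suggest that F565 = Q. However, a phosphor-converted 565-nm LED also emits near 425 nm, which can escape its bandpass and excite green fluorescence V. The multiband filter transmits this, giving

F565 = Q + V.

With baselines Q₀ and V₀, define w = V₀/(Q₀ + V₀). The measured red ΔF/F becomes

(1 − w) × ΔQ/Q₀ + w × ΔV/V₀.

Calcium is thus diluted, while green-sensor and hemodynamic fluctuations enter without delay and can mimic an immediate kernel component. V need not be proportional to G, since many sensors respond weakly to ligand under violet light. We therefore remove it optically, with a 450-nm longpass in the 565-nm excitation path.

No general value of w is established. Image a green-only specimen with and without the longpass, and reacquire the movies if the drop exceeds ordinary transmission loss.

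Once V = 0, substitution gives G = F470 − C × F565. Obtain C from purified red protein as the blank-subtracted slope of F470 against F565 at your settings. Then compute ΔF/F and fit the kernel.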